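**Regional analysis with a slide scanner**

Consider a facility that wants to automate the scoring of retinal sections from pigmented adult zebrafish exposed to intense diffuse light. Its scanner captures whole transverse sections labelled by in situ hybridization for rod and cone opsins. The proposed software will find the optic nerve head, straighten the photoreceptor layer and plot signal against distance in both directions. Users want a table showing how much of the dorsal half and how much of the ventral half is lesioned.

The most consequential setting is the origin of the plot. The nerve head is easy to detect, but it sits ventral to the centre, so a split there assigns some ventral tissue to the dorsal column. In such fish, manual counts flanking the nerve find rod loss only dorsally, although the central rod lesion falls mainly within the ventral half.

Configure the software as follows.

1. Trace the complete arc between the retinal margins and record its length, L.
2. Place the origin at L/2.
3. Find lesion borders independently for each subtype. Because rod loss is graded, use a fixed cutoff of at least a 50% reduction in rhodopsin signal.
4. Divide the lesion length on each side of the origin by L/2 and multiply by 100.

Label the output as lesion extent, since it does not count dead cells. Rescaling distances from the nerve is no substitute for step 2, because rescaling cannot move tissue into the correct column. Make the arc midpoint the default origin for every table that compares halves.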